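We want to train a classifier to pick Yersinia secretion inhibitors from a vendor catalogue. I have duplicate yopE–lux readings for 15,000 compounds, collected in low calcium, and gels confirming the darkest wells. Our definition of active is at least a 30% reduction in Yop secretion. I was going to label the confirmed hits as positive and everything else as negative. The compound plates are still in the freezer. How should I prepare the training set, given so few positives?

First rescreen those plates for secretion itself, because your negative labels are unverified. Light output falls through feedback that apparently requires roughly 70% inhibition. Compounds inhibiting by 30–50% can stay bright, so your model would learn to reject molecules you want. Moving the luminescence cutoff is unlikely to help.

Assay supernatant YopM–β-lactamase with nitrocefin and calculate inhibition as 1 − (compound − null)/(vehicle − null), using a secretion-null control and accounting for density. Assign labels after excluding toxicity and enzyme inhibition. Evidence for the threshold is thin, so compare both datasets to learn how many labels were wrong.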